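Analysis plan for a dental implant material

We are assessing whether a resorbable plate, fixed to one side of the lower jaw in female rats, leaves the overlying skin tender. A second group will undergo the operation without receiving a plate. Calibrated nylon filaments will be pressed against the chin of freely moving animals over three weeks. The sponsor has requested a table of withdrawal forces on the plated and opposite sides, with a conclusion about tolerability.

The requested table alone could wrongly condemn the plate. After facial nerve constriction, tolerance on the untouched side can rise and create a gap without any added tenderness. Whether implants or females behave similarly is unknown, so we will check by following each side from three preoperative baselines. Tenderness will mean a drop on the plated side exceeding any drop in operated controls.

To reach the chin without the animal chasing the filament, handlers will teach it over roughly 12 days to stand and nibble hand-held biscuit without pausing. Eating rats often withstand 16–32 g, beyond a standard 15 g paw kit, so our series will be 1.6, 2, 4, 8, 15, 26, 33 and 40 g.

Beginning at 8 g, we will go lighter after brisk withdrawal and heavier otherwise, gathering six responses near threshold. We will fit a cumulative normal against log10 force, with standard deviation fixed at 0.20, and convert its midpoint to grams. Approved fasting and rewards will stay constant, and we will record eating, since jaw discomfort could alter appetite.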